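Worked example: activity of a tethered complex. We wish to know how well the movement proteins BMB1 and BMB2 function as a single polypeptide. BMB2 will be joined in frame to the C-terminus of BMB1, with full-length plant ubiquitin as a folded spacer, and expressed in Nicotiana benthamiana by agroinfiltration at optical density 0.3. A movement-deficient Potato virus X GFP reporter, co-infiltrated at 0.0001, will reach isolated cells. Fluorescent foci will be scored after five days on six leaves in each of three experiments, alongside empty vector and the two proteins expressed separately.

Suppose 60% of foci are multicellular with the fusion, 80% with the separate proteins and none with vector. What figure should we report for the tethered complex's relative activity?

We can do the arithmetic at once: with a zero background, 60 divided by 80 is 75%. But that describes a tethered complex only if the polypeptide stays whole, so let's look at the spacer.

Using a folded domain as a linker assumes that the cell ignores it. Ubiquitin might behave that way in ordinary E. coli, which lacks the eukaryotic processing machinery. Plants, however, make their own ubiquitin as fusion precursors and release it with deubiquitinating enzymes that cut immediately after Gly76. Our full-length spacer supplies exactly that site, followed by BMB2. Unless the next residue is proline, we expect rapid, nearly complete cleavage into BMB1-ubiquitin and free BMB2.

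Could enough intact fusion survive to explain the movement? We would need that small remainder to do most of the work, despite an abundance of separated partners, which our positive control shows are effective. That is unlikely. The drop from 80% to 60% could reflect the ubiquitin left on BMB1 or altered protein levels, so it doesn't measure a cost of tethering either.

We should therefore report no activity figure for the tethered complex. The 75% describes the construct, most likely acting through its cleavage products. We should rebuild it with a non-cleavable spacer, such as a glycine-serine linker or ubiquitin lacking its terminal diglycine, then confirm by blotting for both partners that the full-length protein accumulates without appreciable fragments before repeating the assay.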